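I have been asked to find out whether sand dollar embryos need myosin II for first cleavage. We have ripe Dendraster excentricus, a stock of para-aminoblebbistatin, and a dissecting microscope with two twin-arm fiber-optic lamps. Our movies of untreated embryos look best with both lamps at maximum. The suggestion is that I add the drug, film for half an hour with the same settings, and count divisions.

I need to keep the treated culture dark and take my counts from that. The drug is known as photostable, but in purple sea urchins 5–7 minutes of intense fiber-optic light can reverse its block without washout. Furrows start promptly and can finish. Our usual movie could show me recovery, which I might mistake for cleavage without myosin II.

My procedure will be as follows.

1. I will add stock to calcium-free seawater while vortexing rapidly, to reach 100 µM. Half that dose allows substantial furrowing in urchins.
2. I will treat well before cleavage. The lead time for purple urchins at 10–15°C is about 60 minutes, which I will shorten if these embryos develop faster.
3. I will wrap the culture in foil and follow timing in a separate dish of solvent-treated siblings.
4. For each check, I will remove 200–300 µL, glance at it in dim transmitted light, and throw it away. Elongation, slight constriction or two nuclei would be consistent with a block.
5. Once controls divide, I will photograph a small treated sample in dim light, give it 5–7 minutes at full brightness with the drug present, and photograph it again. I cannot wait indefinitely, because nuclear cycles continue.
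6. I will monitor that sample's temperature and keep the dark siblings matched to it.
7. I will fix both groups at the same age under dim light and count furrows and completed divisions separately. If I stain them, I expect broad bands of myosin clusters during arrest and concentrated actin and myosin after release.

The evidence for release is qualitative and limited to one urchin species, and heat may contribute. I will therefore try several exposure times with our lamps, distance and volume before trusting any viewing time for sand dollars.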